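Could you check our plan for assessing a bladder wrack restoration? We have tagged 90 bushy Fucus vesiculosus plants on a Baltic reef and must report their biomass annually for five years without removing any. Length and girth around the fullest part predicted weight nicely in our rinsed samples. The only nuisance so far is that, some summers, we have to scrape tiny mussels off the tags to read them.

Mussels on your tags can also settle among the fronds. They would inflate the widest girth, imitating growth, and pulling their threads apart would tear your plants. Rinsed samples show neither problem.

Leave the canopy intact, and measure length and the circumference 2–3 cm above the holdfast at constant tension. Using untagged plants, measured and then cleaned and weighed, fit ln(mass) against ln(length × basal circumference). Accept a weaker fit for a reading you can repeat annually. This advice comes from limited experience with Ascophyllum, so check that it is repeatable and beats length alone in Fucus.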